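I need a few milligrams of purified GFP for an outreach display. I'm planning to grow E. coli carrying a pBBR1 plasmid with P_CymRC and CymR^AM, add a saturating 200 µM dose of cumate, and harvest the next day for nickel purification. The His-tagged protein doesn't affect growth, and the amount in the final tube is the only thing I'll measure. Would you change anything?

No, keep your plan. The S110G and A171V substitutions in CymR^AM become a problem when you need low uninduced expression or finely spaced induction levels, and those are the jobs for which you would reverse them. You are making a harmless protein at full induction, so any GFP made early simply joins the harvest, and the narrow titration range costs you nothing.

Grow the culture with antibiotic selection, add cumate from an ethanol stock to 200 µM, and collect the cells the next day. Lyse them and run your nickel column as usual.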